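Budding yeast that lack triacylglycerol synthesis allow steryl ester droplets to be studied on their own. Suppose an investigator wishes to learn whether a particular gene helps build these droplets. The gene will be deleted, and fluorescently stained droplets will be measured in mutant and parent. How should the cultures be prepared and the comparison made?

Growth temperature largely determines how informative this comparison is. At the customary 30°C, droplets can be scarce and small, and even seipin loss may produce only a mild defect. At 37°C, droplets are more plentiful and seipin mutants contain both tiny and supersized ones. The accompanying rise in steryl ester probably contributes, but membrane lipids also change. This benefit is established for Sei1 and Ldb16 mutants in BY-derived dga1Δ lro1Δ cells, so similar strains should be tested once at both temperatures.

Dilute overnight cultures of parent, mutant and sei1Δ to OD 0.1 in inositol-free synthetic medium containing 20 g/L glucose. After 24 hours at 200 rpm, confirm viability, stain with 1 µg/mL BODIPY 493/503, and collect super-resolution confocal images. Compare entire diameter distributions, as opposite size changes can leave the mean unchanged.

A clear, reproducible defect at 30°C stands, and that temperature can be kept if sei1Δ is plainly abnormal there. When the control is convincing only at 37°C, work at 37°C. Accept a negative result only alongside an unmistakably abnormal control.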